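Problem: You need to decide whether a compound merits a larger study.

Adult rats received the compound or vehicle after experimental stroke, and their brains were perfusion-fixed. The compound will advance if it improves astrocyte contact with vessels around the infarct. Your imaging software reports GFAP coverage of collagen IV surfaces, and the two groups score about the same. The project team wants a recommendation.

Possible cause: The score may exclude the very vessels that improved. In rat brain fixed this way, segments with the densest GFAP often stain poorly for collagen IV, even without injury and after pepsin. Coverage then reads low, possibly by different amounts in each group. The evidence is qualitative, so measure the effect locally.

Action: Defer the decision until you have done the following.

1. Label vessels independently in pilot animals from both arms. A cold-perfused fluorescent dextran–acrylamide cast is a candidate, though it needs validation in rats.
2. Confirm that the label continues through GFAP-dense stretches near the infarct and that GFAP matches conventionally fixed controls. In mice, tomato lectin can leave vessels unmarked, and fluorescent gelatin can lower GFAP-positive area.
3. Build surfaces from that label alone. Per animal, calculate 100 × area within a fixed contact distance of GFAP / total area.
4. Recalculate on collagen-positive segments and see whether the treatment difference changes.

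If relabeling is impossible, tell the team that the result describes collagen-positive segments only and cannot rule out a benefit.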